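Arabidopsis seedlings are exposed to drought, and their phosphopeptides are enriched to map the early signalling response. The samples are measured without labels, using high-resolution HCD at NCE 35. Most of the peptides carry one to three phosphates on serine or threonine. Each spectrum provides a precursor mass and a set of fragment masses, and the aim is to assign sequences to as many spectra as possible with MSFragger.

A peptide of unmodified mass M with n phosphates has a precursor mass of M + n × 79.96633. Energetic collisions then strip off most of those phosphates. A site losing HPO₃ returns to its unmodified mass, while one losing phosphoric acid ends up shifted by 79.96633 − 97.97689 = −18.01056.

The sequence can thus be recognized from plain and dehydrated fragments, with only the total phosphate mass needed to explain the precursor. Taking n from zero to three gives offsets of 0, 79.96633, 159.93266 and 239.89899. Enter these in labile mode on S, T and Y, with delta mass localization and a −18.01056 fragment remainder.

Variable phosphorylation would add many positional candidates whose distinguishing fragments are mostly gone, so remove it. Expect roughly 15% more matches than with both together, an advantage that fades near NCE 25 as more phosphate survives.

A sum cannot specify positions, so follow 1% FDR filtering with PTMProphet in lability mode. The chemistry should hold in plants, but the margin comes from limited human data, so check it by searching one run both ways.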